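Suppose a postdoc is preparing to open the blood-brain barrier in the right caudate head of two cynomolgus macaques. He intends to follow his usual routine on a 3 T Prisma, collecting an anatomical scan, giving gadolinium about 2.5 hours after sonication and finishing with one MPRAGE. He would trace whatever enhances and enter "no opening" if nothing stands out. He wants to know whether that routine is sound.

The timing is workable, but a "no opening" entry would be unsafe. Striatal openings in macaques can escape notice on MPRAGE while forming discrete bright foci on T1-SPACE, a 3D variable-flip-angle turbo spin echo. That sequence darkens flowing blood, although this is only one possible reason for the difference.

He should run it as well, with TR 700 ms, TE 6.4 ms and 0.5 mm isotropic resolution, keeping his post-injection timing consistent. Once it is registered to the anatomy, he can trace along the beam, using three views and the left caudate to screen out slow veins.

The evidence is a limited visual impression, and not every lab finds the advantage. He should check it over two to four sessions, reversing the order each time with matched voxels and comparable scan lengths. The measures are right-versus-left contrast-to-noise, blinded tracings and false left-sided foci. If the lead follows the order, he should retest at equal delays. He should outline on SPACE if it wins regardless of order, and otherwise keep MPRAGE, with subtraction and vessel masking as required.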